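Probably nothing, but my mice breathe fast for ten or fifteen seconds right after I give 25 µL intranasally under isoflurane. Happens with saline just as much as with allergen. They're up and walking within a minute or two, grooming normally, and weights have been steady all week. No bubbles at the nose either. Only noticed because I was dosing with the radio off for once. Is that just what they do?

Yes, that's just what they do. Some of a 25 µL dose passes through the nose into the lower airways, and the liquid briefly stimulates airway reflexes. Isoflurane also slows breathing, so the rate picks up as it wears off, which is just when you're watching. Seeing the same thing with saline points to the procedure rather than the allergen, and quick recovery, normal grooming and steady weights all say they're tolerating it well.

I wouldn't change the volume or the anaesthesia, particularly mid-study, since both affect how much reaches the lungs. Keep letting them inhale the dose in small drops, hold them head up for a few seconds afterwards, and watch them in a warm cage until they're walking.

It would be different if you saw gasping, blue or grey extremities, or laboured breathing that lasted more than a few minutes, or found one hunched and inactive later on. Then you'd stop dosing and call the vet staff, but nothing you describe comes close. Jot down the usual ten to fifteen seconds in your dosing notes so anyone covering for you knows what to expect, and put the radio back on.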